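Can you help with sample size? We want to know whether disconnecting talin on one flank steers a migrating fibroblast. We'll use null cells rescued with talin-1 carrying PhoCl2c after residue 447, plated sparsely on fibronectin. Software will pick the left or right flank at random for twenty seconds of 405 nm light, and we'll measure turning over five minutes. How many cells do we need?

An existing turning bias would be most people's worry, but randomising the flank handles it. What a power calculation would conceal is your assumption that a part under strain comes loose as soon as it is treated. Replication narrows the estimate for whatever treatment was really delivered. If nothing came loose, you get a very precise measurement of side effects.

For you, that could mean concluding that talin asymmetry doesn't steer, or mistaking violet-light injury for steering. Tension is no guarantee of rapid release. Talin containing either PhoCl2c or PhoCl leaves cells spread through prolonged exposure at about 1,000 mW/cm², and we don't know why.

Rebuild at the same site as two chains coupled by AsLOV2-Zdk2. Unlit, this pair sustains talin's loads for minutes, while repeated 458 nm pulses of only about 3 mW/cm² disconnect it. The variant affects your numbers. Slow-rebinding V416L is the most dependable, wild type collapses only some cells, and fast-rebinding I427T gives no collapse.

Pilot V416L beside a light-insensitive control, imaging YPet on the rod at 514 nm and mCherry on the head at 561 nm. Look for the rod sliding inward on the lit flank while unlit adhesions persist. If the response is weak, shorten the pulse interval, staying below exposures that disturb the control. Once release is consistent, calculate your sample size from the pilot's variation in turning angle, across cells and across days.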